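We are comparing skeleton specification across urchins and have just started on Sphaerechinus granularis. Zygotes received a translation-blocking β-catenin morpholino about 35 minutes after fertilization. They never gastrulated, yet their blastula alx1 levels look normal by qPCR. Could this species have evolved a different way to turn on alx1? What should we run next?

Claiming evolutionary change now could mistake a dependent gene for an independent one. Morpholinos spare existing protein, and in Paracentrotus lividus about 20 minutes of β-catenin translation after fertilization activates skeletogenic genes almost normally, even in embryos that become animalized.

Inject unfertilized eggs, fertilize them, and measure alx1 beside controls and siblings injected at 35 minutes. Loss confined to the egg injection means that alx1 needs β-catenin, but brief production suffices. The Paracentrotus timing may not hold in your species, so establish your own window with progressively later blocks.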